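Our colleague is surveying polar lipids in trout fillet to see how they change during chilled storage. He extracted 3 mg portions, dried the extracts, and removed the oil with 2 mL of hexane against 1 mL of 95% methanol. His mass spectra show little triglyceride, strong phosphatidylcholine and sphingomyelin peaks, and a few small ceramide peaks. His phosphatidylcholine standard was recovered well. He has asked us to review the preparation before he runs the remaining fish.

The preparation suits the phospholipids, but their recovery says nothing about ceramides. In this solvent pair, ceramides behave much like cholesterol and shift into hexane as the methanol gets wetter. At 5% water, he should expect to lose more than half the signal that anhydrous methanol would give, with no evident protection for shorter chains. The small peaks may partly reflect the cleanup.

The most useful change is to reduce the water to 2%. That costs roughly a quarter of the ceramide signal and still removes most triglycerides and cholesteryl esters. He should proceed as follows.

1. Add class-matched standards, including a deuterated ceramide, before extracting the fillet. These correct for losses but cannot rescue an undetectable peak.
2. Measure 2.0 mL of water and make it up to 100 mL with anhydrous methanol.
3. Add 1 mL of this mixture and 2 mL of hexane to each dried extract.
4. Vortex for 30 seconds three times, and centrifuge for five minutes.
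5. Save the upper layer, and dry the lower one under nitrogen at 30°C.
6. Reconstitute it, diluting less than the crude extract would need.

The expected losses rest on limited evidence from mouse tissue, and oily fish needs its own check. He should partition pooled extract in triplicate at 0%, 2% and 5% water and analyze both layers. For each class, the methanol share is f = M/(M + H), where M and H are the amounts in methanol and hexane after correction for dilution and response. He should confirm that the standards follow the native lipids and adopt the lowest water content that clears enough oil.

If ceramides remain weak, he can back-extract the hexane with fresh methanol phase. In theory, n equal extractions recover 1 − (1 − f)^n, although triglyceride carryover must be rechecked. Extra hexane washes would be expected to remove more ceramide.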